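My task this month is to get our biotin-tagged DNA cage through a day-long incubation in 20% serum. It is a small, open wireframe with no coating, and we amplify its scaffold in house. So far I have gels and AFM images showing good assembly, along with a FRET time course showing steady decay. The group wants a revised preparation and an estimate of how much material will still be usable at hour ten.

Phosphorothioate linkages in the scaffold should slow the nucleases, provided I keep the dose modest. The best return comes at roughly 15–20% α-thio-dNTPs. By 35% some scaffold stays unfolded, and at 50% assembly is poor despite respectable PCR output. Choosing by yield would therefore give me fragile cages, and raising the staple excess probably wouldn't save them.

My asymmetric PCR will contain 40 µM α-thio and 160 µM normal forms of each dNTP. After gel purification, I'll anneal 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂. If AFM shows more loose scaffold than in unmodified cages, I'll reduce the substitution.

In serum, I'll take E = 1 − I_DA/I_D from donor brightness with and without acceptor, finish with DNase, and estimate survival as (E − E_digested)/(E_initial − E_digested).

I'll tell the group to budget for losing half, instead of three quarters. That estimate may not carry over to our shape, so I'll also try 0, 10, 15 and 35% using the same bottle of serum.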